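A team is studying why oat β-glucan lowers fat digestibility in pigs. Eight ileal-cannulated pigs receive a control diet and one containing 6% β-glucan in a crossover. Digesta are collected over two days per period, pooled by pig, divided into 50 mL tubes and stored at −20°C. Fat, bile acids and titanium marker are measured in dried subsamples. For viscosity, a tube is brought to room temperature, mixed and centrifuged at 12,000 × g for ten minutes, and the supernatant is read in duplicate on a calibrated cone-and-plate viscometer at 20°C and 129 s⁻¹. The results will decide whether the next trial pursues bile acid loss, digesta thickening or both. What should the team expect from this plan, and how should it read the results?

The fat and bile acid results are likely to be more trustworthy than the viscosity result. The crossover removes stable differences between pigs, two-day pooling smooths variation around meals, and titanium corrects for dilution. Total fat and bile acids should also tolerate frozen storage, although greater bile acid flow at the cannula shows escape from the small intestine without proving that it caused the poorer fat digestion.

Viscosity, however, depends on a physical state that this preparation may not preserve. Slow freezing concentrates β-glucan between ice crystals and can drive it into aggregates that do not redissolve at room temperature. Centrifugation would then discard those aggregates, along with the swollen particles and mucus that help thicken whole digesta. The supernatant could therefore be thin on both diets even if the intestinal contents differed greatly. A single reading at 129 s⁻¹ could narrow the gap further, since such material thins under shear. The size of the loss is uncertain, but calibration and duplicates would not reveal it. Measuring at 20°C matters less, as it raises viscosity on both diets and is unlikely to reverse their order.

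Sampling site also limits the inference. β-Glucan can be partly depolymerized before it reaches the terminal ileum, so thin digesta there would not exclude thickening upstream, where most fat is absorbed. A plausible outcome is thus higher bile acid flow with little viscosity difference, inviting a premature choice between the mechanisms.

The team should keep the chemical analyses but measure viscosity on fresh, uncentrifuged digesta at collection, at body temperature and across shear rates extending down to about 1 s⁻¹, using a vane or wide-gap geometry that accommodates particles. If only frozen supernatants are available, a clear increase supports thickening, while an absent difference leaves it unresolved and still a candidate for the next trial.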